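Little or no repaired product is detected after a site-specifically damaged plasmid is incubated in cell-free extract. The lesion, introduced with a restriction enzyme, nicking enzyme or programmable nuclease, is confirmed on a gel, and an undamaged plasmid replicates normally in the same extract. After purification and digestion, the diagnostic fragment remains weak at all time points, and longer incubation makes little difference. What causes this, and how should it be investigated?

Most likely, the lesion is either removed or inaccessible once it enters the extract. A gel confirms cutting, but says nothing about what happens afterwards.

For a nicking enzyme, suspect religation first. Clean nicks are sealed within minutes, usually before a fork arrives, so recombination products never form. Protect the nick with a bound protein, such as TetR on flanking operators, or use Cas9 nickase at a single site. In frog egg extract, tandem Cas9 sites break more forks but can suppress repair synthesis, possibly because Cas9 stays bound. If you already use several, compare with one site or TetR-protected nicks. For a Cas9 double-strand break, suspect enzyme still holding the ends, and remove it beforehand with proteinase K and phenol extraction.

Next, and likeliest for a restriction cut, the assay may be missing processed DNA. Resection makes nearby restriction sites single-stranded and uncuttable, while imprecise joining and branched intermediates move signal out of the expected band. Digest and probe a few kilobases further out, and use a Southern, since end joining incorporates little label.

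Finally, an extract that replicates well may still repair poorly. Recombination needs an intact homologous donor, so supply one if every molecule is cut. Otherwise, try a fresh ATP regeneration system, a threefold DNA titration each way, and another batch of extract.

One experiment should separate these. Run damaged plasmid, undamaged plasmid and purified, restriction-linearized plasmid, sampling at 0, 5, 15, 30, 60 and 120 minutes, plus the end of any licensing step. Stop in SDS and EDTA, add a recovery standard, and treat with proteinase K so that protein-bound DNA survives extraction. Compare uncut and digested samples on native gels, and follow the damaged strand on an alkaline gel.

An intact strand before replication means religation, a persistent sharp cut band suggests blocked ends, and a downward smear indicates resection or degradation. Slow species suggest multimers or unresolved intermediates, while a weak standard means purification losses. If even the clean linear control forms no circles or multimers, establish end joining with that substrate before returning to your lesion.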